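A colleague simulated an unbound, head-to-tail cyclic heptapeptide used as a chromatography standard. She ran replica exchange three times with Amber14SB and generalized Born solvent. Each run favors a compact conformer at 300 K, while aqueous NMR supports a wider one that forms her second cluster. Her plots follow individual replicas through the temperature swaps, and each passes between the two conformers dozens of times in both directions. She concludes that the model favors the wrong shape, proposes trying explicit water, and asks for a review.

Matching repeats can mislead for a ring of this size. If leaving a basin requires adjacent ψ angles to flip together, every run may stall behind the same barrier, even with a ceiling near 455 K. The sign is that transitions are missing or go only one way. That would call for a hotter ladder, a different sampler and altered torsion parameters before any discussion of solvent.

Her replicas, however, enter and leave both conformers dozens of times. Because the plots follow continuous replicas, these are real changes of shape, rather than structures swapping into a temperature slot. The compact form wins despite ample opportunity to escape. Her reading is sound, and she should proceed as follows.

1. Remove the equilibration period and calculate both populations at 300 K in each run. Use the variation among runs to estimate uncertainty.
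2. Express the preference as ΔG = −RT ln(p_wide/p_compact), with RT about 0.60 kcal/mol. This gives a baseline for the comparison.
3. Set up explicit water while retaining Amber14SB, the protonation states and the temperature range. Add replicas to maintain exchange in the larger system, and budget for a much higher cost.
4. Make the same transition plots for the new runs, since changing the solvent can alter crossing rates.
5. Assign frames using the same conformer definitions, recalculate ΔG, and compare both ensembles with the measured NMR distances and couplings.

If the balance moves toward the wider form by more than its uncertainty, the solvent treatment contributed to the error. If the compact form still dominates with reversible crossings, the peptide force field is the next thing to vary. Explicit water is not guaranteed to improve agreement, but it is a reasonable test of a real equilibrium preference. I support the proposal as written.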